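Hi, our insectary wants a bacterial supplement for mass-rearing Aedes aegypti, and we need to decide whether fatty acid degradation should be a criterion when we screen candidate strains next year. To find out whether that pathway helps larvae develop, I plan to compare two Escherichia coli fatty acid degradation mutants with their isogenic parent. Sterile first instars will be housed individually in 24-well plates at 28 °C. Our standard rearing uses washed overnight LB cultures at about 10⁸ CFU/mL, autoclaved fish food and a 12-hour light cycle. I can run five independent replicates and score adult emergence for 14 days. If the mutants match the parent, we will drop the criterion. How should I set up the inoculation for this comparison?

My first thought is to inoculate all three strains at your usual 10⁸ CFU/mL. But a match would make you drop the criterion, so I need to ask how they could match even if the pathway matters.

Could growth in LB leave the pathway switched off? Initially it might, but fish food contains fatty acids that can induce it. Washing deals with medium carryover, and the isogenic parent and two mutants largely cover genetic background. A day-14 total could hide delays, but daily scoring catches those.

The dose is harder to dismiss. At 10⁸ CFU/mL, the bacteria arrive abundant, having built their biomass on LB, and may need little further growth to support larvae. If fatty acid degradation helps them multiply or persist on fish food, that head start could conceal it. Being standard makes the dose relevant to your insectary, but doesn't show that it can reveal a difference, and a future supplement might be diluted in large trays.

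A low dose alone wouldn't tell me about current practice, so I would run each strain at both 10⁸ and about 10⁴ CFU/mL, diluted from the same washed culture. Keep food, volume and lighting identical, inoculate once, and use fresh cultures for each of the five replicates. Give each treatment its own plate, include uninoculated larvae, and record emergence daily. As a precaution, plate the inocula and water from spare wells around days two and five, since equal starting densities may not stay equal.

I expect similar emergence at the high dose and think a mutant delay is likelier at the low one, though I'm unsure there will be any, because fish food offers other carbon sources. Drop the criterion if both mutants match at both doses, with confidence intervals excluding a delay that matters to production. A difference only at the low dose would make it relevant for supplements that must grow in the trays.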